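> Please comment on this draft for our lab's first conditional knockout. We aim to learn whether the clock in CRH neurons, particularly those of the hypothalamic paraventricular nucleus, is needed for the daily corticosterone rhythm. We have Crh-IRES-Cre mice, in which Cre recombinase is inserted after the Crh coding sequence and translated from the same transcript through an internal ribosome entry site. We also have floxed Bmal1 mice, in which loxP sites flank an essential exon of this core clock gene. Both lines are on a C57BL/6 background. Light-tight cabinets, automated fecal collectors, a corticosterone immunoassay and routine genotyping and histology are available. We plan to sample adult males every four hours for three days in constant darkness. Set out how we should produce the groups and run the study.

The usual cross would compare Cre-positive floxed homozygotes with their Cre-negative littermates, so I first asked whether those groups differ only in the clock. They may not. Your Cre insertion alters the transcript for the very hormone that drives corticosterone release. It is designed to preserve CRH, but even a modest change in expression could pass for a clock phenotype. Both groups should therefore carry one copy.

Next, would one copy delete enough Bmal1? Translation from an internal ribosome entry site is generally weaker than ordinary translation, and each neuron must lose both alleles. Cells that escape might sustain the hormone rhythm, leading you to conclude wrongly that their clock is dispensable. I do not know the efficiency of this pairing, and a fluorescent Cre reporter would not settle it, because floxed loci differ in how readily they recombine.

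Sampling worries me less. Fecal measurements lag and smooth the blood signal, but collection avoids handling stress, and eighteen samples should reveal a substantial loss of rhythm. Fitting each mouse separately prevents differences in phase from flattening the group average. Deletion in other CRH cells is real, but it limits the wording of your conclusion: you can implicate CRH-expressing cells, without singling out the paraventricular nucleus.

I am fairly confident in the following plan, with incomplete deletion as its main risk. Breed mice homozygous for Cre and heterozygous for floxed Bmal1 to Cre-negative floxed heterozygotes. Every pup will carry one Cre copy, a quarter will be floxed homozygotes, and a quarter will be Bmal1 wild-type controls. In the first few males of each group, stain for BMAL1 near its daily peak, identifying paraventricular CRH neurons by their RNA because the peptide stains poorly in cell bodies. If many retain BMAL1, move to a floxed-over-null design with matching heterozygous controls before spending the cohort.

Once deletion is convincing, entrain about twelve males per group, accustom them to the collectors, and run your three days in darkness, comparing individual rhythm amplitudes blind to genotype.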